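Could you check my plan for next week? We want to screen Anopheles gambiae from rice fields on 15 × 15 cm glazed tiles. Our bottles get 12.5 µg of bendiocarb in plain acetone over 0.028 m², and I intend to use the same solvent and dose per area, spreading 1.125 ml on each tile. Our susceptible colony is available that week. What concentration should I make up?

Go ahead with your conversion. Tiles lose much of their potency with insecticides that need the adjuvant MERO, such as clothianidin, but your bendiocarb is in plain acetone and should perform similarly on both surfaces. The bottle dose is 0.0125 mg ÷ 0.028 m², or 0.446 mg/m². Multiply by the tile's 0.0225 m² and divide by 1.125 ml to get about 0.0089 mg/ml. Include your susceptible colony and acetone-only controls as usual. Keep standard bottles alongside for any formal report, since tile discriminating doses are not validated.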